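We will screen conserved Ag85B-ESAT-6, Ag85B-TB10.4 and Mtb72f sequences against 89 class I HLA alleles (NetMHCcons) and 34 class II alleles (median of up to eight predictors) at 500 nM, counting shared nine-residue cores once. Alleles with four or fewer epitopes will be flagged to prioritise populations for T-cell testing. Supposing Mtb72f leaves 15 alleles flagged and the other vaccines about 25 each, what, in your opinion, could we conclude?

I'd first look at what the dull processing steps do to your counts. The four-epitope cutoff rewards length, and Mtb72f has roughly 730 residues against about 400 for the others. That could explain the whole gap. However, a longer vaccine really does offer more peptides, so this undermines only a claim of superiority per residue, which your prioritisation doesn't need.

The conservation filter also shortens the antigens unequally, since Mtb72f's PPE18 component is comparatively variable. That works against Mtb72f, so it is unlikely to create its advantage, though you should report the retained lengths.

Finally, 500 nM is harsher on some alleles than others, so a few may be flagged because they generally give weak predicted affinities. All three vaccines face the same thresholds, making a ten-allele reversal unlikely. Percentile ranks would identify the doubtful flags.

You could conclude that Mtb72f has fewer predicted HLA coverage gaps, about 12% of the 123 alleles against 20%, plausibly helped by its size. Prioritise populations where flagged alleles are common, especially those flagged for all three vaccines, treating the two classes separately. Population coverage depends on those frequencies, and processing, T-cell responses and protection remain to be tested.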